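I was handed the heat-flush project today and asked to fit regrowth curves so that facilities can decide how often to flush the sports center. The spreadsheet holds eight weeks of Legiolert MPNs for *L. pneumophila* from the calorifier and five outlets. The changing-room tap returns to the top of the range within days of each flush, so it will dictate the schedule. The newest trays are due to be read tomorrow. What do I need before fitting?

Confirm randomly picked large and small positive wells from each of tomorrow's trays by species-specific PCR, at BSL-2, before disposal. I could otherwise be modeling another bacterium that keeps recolonizing that tap, even if the calorifier's positives are real.

I'll accept an MPN when all tested wells confirm, noting how many. After any failure, I'll test the remainder and recalculate from confirmed wells, or mark the tray unquantifiable. Older readings without trays stay presumptive, so I need fresh, confirmed sampling after a flush before I recommend an interval.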